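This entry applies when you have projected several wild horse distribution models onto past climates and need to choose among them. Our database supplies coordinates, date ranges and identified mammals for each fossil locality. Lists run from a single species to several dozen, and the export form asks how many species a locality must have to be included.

1. Export everything and fix thresholds from modern data, so that only site selection varies.
2. Compare how often rich and poor localities are predicted suitable, separating presences from absences. If rich ones lead in both, filtering raises sensitivity but lowers specificity. Precision may rise while AUC and true skill statistic fall. Always check, because supporting evidence is sparse.
3. Rescore at minimums from one to ten, stopping if either class thins out. Log counts and prevalence, which affect interpretation.
4. Judge whether model rankings persist, because stricter cutoffs need not improve discrimination.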